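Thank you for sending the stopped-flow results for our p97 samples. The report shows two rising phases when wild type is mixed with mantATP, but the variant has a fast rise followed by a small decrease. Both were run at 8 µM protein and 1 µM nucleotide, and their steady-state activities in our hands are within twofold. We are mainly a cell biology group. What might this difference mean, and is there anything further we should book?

The variant may hold on to the product, mantADP, less tightly. The fast rise reflects binding, and the decrease could be nucleotide leaving after hydrolysis, masking the second rise seen in wild type. Alternatively, the variant may adopt a shape that dims the dye, or carry a different amount of ADP from purification. All are compatible with similar steady-state activities.

I'd book one more session with both proteins, using mantATPγS, which is barely hydrolyzed, and measuring mantADP affinity and its displacement by excess unlabeled ADP. The affinity tells us how much product stays bound, and therefore bright, at 8 µM protein. If the variant's second rise returns with mantATPγS, the decrease depends on hydrolysis, and weaker mantADP binding with faster release would point to product loss hiding a step that still occurs. A persisting decrease would favor a shape change.

Please send matched preparations with their A260/A280 ratios, which help flag carried-over ADP.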